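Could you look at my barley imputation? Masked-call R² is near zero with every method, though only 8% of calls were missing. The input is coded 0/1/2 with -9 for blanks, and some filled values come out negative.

Your -9s are almost certainly being read as real genotypes, which would explain both the negative values and the failure of every method.

Go back to the original file and convert them to missing, using na.strings=c("NA","-9") when reading into R. Confirm that only 0, 1, 2 and NA remain, then redo your marker filters and imputation. If you use rrBLUP, subtract 1 after the conversion, and expect legitimate negatives on that scale.

Mask about 5% of the observed calls with NA and score only those cells. If R² stays near zero, check that markers and samples are oriented as the software expects, and that the true and imputed matrices are in the same order. Their unmasked calls should match.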